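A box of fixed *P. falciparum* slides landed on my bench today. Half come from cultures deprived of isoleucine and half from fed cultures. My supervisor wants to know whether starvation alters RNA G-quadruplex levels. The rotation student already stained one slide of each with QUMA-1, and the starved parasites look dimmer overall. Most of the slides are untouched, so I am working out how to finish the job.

First I need to know what is glowing. QUMA-1 reports RNA in human cells, but in these parasites much of its staining appears nuclear and DNase-sensitive, and RNase removes only part. Overall brightness would therefore inflate my RNA estimate. Starvation also slows development, so dimmer parasites might just contain less DNA.

Perhaps telomeric DNA quadruplexes outshine the sparse RNA ones in such an A/T-rich organism. That is unproven, and the observation itself rests on little evidence, so I need my own controls.

I'll permeabilise five slides per condition. One gets DNase at about 0.12 U/µl, one gets RNases A and T1, one gets all the enzymes, and two get buffer. All spend an hour at 37°C. One buffer slide stays unstained, and the rest receive 1 µM QUMA-1 and DAPI.

DAPI will show me the nuclei and whether the DNA was digested. Keeping exposure constant, I'll compare parasites at the same stage and measure nuclear and cytoplasmic regions separately where resolution permits.

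For each enzyme, the approximate sensitive fraction is (buffer-only − digested)/(buffer-only − unstained). Residual staining on the double digest would point to nonspecific binding or incomplete digestion. Only signal that is both RNase-sensitive and DNase-resistant goes into the comparison, as candidate RNA quadruplexes. If the digests fail, I can say nothing about abundance.

For firmer evidence, I'd run rG4-seq on DNase-treated polyadenylated RNA, seeking reverse transcriptase stalls present in 150 mM potassium but absent in lithium. Pyridostatin increases detections severalfold, so those results would be listed separately. Motif searches would miss most sites, and sequencing itself under-detects repeats, untranslated regions and rare transcripts.

I'd validate hits with QUMA-1 on purified wild-type and motif-disrupted RNA in both salts. That shows the ability to fold, leaving folding in living parasites unresolved. Testing function would take synonymous motif mutations, with both protein and transcript measured.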